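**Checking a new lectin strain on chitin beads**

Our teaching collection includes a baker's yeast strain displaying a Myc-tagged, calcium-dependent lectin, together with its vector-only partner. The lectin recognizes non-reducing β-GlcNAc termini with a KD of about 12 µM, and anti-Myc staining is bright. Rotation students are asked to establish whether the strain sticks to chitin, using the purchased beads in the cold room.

Partially digest the beads with chitinase first, and run undigested beads alongside. Stock beads apparently expose too few ends for multivalent attachment, so a working strain can look inactive.

1. Rinse off the storage fluid and save some beads, to reveal what digestion changes.
2. Give the rest *Trichoderma viride* endo- and exochitinases, because internal cleavage makes new ends. Our unvalidated suggestion is 0.1–1 mg/mL, pH 6 and 25 °C, for 15, 60 and 240 minutes.
3. Rinse thoroughly, because liberated sugars compete.
4. Mix each fluorescently stained strain 3:1 with each bead preparation. Include 10 mM CaCl₂, which the lectin needs.
5. To remove loose cells, dilute 200 µL with 1 mL medium, invert, leave two minutes, reinvert, settle ten seconds and aspirate. Wash this way twice.
6. Score attached/(attached + free) among remaining cells in about ten fields. Disregard clumping, since yeast may bind each other.
7. Keep the lightest digestion giving intact beads and a clear strain difference. Recheck new supplies, because the evidence covers just one lectin and bead source.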